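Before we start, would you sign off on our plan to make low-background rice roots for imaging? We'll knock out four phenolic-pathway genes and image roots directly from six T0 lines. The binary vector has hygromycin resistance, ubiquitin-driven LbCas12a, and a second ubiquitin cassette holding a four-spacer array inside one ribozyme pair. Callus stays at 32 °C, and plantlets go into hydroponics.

You're asking for an all-or-nothing result from a minimal design. A simplification that preserves some activity may still lower efficiency, and modest losses become serious when several events must all succeed.

You need eight alleles disrupted, using an array that Cas12a must divide itself. In rice, such arrays can miss at least one allele in most lines, even when strongly expressed. Your roots might stay fluorescent, leading you to abandon perfectly good targets.

I'd sign off after one change: make each guide a hammerhead-crRNA-HDV unit, and chain all four under that second promoter. Per-guide ribozymes plus a dedicated Pol II cassette can give nearly complete biallelic editing, which neither achieves alone. The effect has no known cause and outside evidence is mixed, so check both layouts with your spacers in at least 30 lines each. Choose your six for imaging after sequencing all four loci.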